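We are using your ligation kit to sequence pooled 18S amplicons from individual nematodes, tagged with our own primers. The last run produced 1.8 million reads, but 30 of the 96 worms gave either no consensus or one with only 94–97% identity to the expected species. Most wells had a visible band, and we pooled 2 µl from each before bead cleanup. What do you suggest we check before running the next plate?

Please check the read count for each worm first. Your run could average nearly 19,000 reads per sample, but pooling equal volumes can leave weak PCRs with very few. Then align the reads from several failures and work through these possibilities:

1. Fewer than about 50 full-length reads suggests uneven pooling. Aim for 100 or more per worm. Quantify the products and pool equimolar amounts, or use roughly 1, 3 and 8 µl for strong, medium and faint bands. If short reads dominate, remove primer dimers with a bead cleanup at about 0.6 to 0.8×, depending on amplicon size.

2. Strong bands with few assigned reads suggest a tag problem, especially if failures share a primer. Check the tag sheet, search both orientations and require both tags. A few padding bases outside the tags help because read ends are less accurate.

3. Plenty of reads with a poor consensus suggests mixed templates, since 18S primers can also amplify fungi, food and other nematodes. Cluster the reads and BLAST each cluster. Rinsing worms before lysis and using nematode-specific primers should help. If clusters match other worms on the plate, loose tag matching may be mixing samples. Demultiplex more strictly, starting at two edits for 15-base tags on R9, and check that the share of foreign reads falls.

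4. A deep, uniform alignment at 94–97% probably represents a different species, possibly one missing from the database. Sanger sequencing can confirm it.

Before starting a new plate, try repooling the underrepresented products on their own, which may recover many of the 30. Include a blank, a known worm and a few unused tag pairs to reveal misassignment next time.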